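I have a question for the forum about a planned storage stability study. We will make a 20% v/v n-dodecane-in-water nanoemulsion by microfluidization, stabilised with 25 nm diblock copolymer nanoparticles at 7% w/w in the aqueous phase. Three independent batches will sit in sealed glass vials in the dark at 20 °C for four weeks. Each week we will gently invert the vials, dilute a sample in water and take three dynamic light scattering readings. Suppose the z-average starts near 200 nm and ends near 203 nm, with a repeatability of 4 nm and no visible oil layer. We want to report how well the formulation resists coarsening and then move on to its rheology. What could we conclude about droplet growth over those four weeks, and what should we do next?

What does the result show directly? The change is 203 − 200 = 3 nm, within the 4 nm repeatability, so I see no resolved change in the z-average of the diluted samples. Does that mean no droplets grew? Only if the measurement represents all the oil.

Could dilution erase growth? Dodecane dissolves at only a few micrograms per litre, and the particles should be strongly adsorbed, so ordinary dilution should neither dissolve nor strip the droplets. It could separate loose flocs, which matters for rheology but would not reverse coarsening. Gentle inversion is likewise far too weak to break enlarged droplets back to 200 nm.

Could spare nanoparticles pin the average? They may bias it downward, but at 25 nm they scatter much less per unit volume than the droplets, so I doubt they could hide general growth.

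Is ripening excluded by that low solubility? It is slowed, but these droplets have high curvature and four weeks to exchange oil. The particle shells may arrest shrinkage by jamming. However, a shell might also lose oil and buckle while keeping much the same hydrodynamic diameter, with the oil collecting in a few large droplets.

Would I see those? Often I would, since large droplets scatter strongly. But droplets several microns across are scarce, scatter mostly forward and can cream out of the beam, so backscatter readings can underweight them. Coated droplets also need not form an oil layer. This is a possibility that the stated observations leave open, rather than evidence that it happened.

What would I do, then? I would report no detectable change in z-average over four weeks at 20 °C, and make one check before claiming resistance to coarsening: compare the volume-weighted distributions of aged and freshly made emulsion by analytical centrifugation. I expect the main population to have held its size, with fair confidence, but am less sure that a coarse tail is absent. If none has developed, go on to the rheology.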